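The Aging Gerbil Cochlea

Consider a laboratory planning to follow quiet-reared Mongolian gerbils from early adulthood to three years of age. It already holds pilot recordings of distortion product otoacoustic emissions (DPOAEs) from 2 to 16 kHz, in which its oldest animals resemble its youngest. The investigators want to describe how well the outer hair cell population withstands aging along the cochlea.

This question requires an anatomical measurement alongside the recordings. An emission shows that the ear can generate a response, but does not reveal how many cells remain. In well-hearing old mice, amplitudes can stay near young values where only about a quarter to a half of the outer hair cells survive. Loss can begin at the apex, making low and middle frequencies particularly deceptive.

The explanation is uncertain. Survivors may sustain the response, more basal cells may contribute at high stimulus levels, or the frequency map may be inaccurate. The magnitude is known from males of one mouse strain and may differ in gerbils, which should be examined as follows.

1. Collect cochleae from young, middle-aged and old animals of the same stock, preferably from recorded ears.
2. Prepare whole mounts labeled with phalloidin and a hair cell marker such as myosin VI.
3. Image from apex to base, noting each field's distance from the apex. Use a gerbil frequency map to include every place to be described. This choice matters most, since an intact base says little about other turns.
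4. Count inner and outer hair cells separately along 100 micrometer lengths. Take extra fields where gaps are uneven.
5. Compute percent survival as 100 × old density / mean young density at the same location.
6. Set survival beside amplitude change for each frequency. Where they conflict, verify the mapping and inspect adjacent fields. A normal emission is no reason to reject a low count. Quieter stimuli may expose a deficit, and scanning electron microscopy can show the condition of the remaining bundles.

If tissue is unavailable, report that amplitudes were maintained at the tested levels, that survival was unmeasured, and that substantial loss cannot be excluded. Even "preserved local outer hair cell function" implies too much. A falling amplitude would likewise not establish cell death, because living cells can work poorly.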